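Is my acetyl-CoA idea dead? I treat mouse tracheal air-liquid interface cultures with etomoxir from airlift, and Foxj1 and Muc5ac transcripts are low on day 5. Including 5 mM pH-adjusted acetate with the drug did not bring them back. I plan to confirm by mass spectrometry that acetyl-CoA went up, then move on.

Moving on could discard a correct hypothesis. That much acetate, or citrate, can itself prevent differentiation, perhaps by restraining fatty acid oxidation, even if acetyl-CoA rises. Before booking mass spectrometry, compare acetate alone with vehicle. If it lowers your markers, seek a harmless dose and retry.

Separately, inhibit SLC25A1 or ATP citrate lyase without etomoxir to see whether cutting cytosolic acetyl-CoA reproduces the defect. Ciliation can fall, but reports are mixed, so check your own cells. Before trusting a null, confirm reduced histone acetylation and try knockdown or BMS-303141.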